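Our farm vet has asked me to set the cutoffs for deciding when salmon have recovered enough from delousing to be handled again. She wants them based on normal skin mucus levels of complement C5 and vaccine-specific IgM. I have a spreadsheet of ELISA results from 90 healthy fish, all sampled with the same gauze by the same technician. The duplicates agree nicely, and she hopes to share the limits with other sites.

Tidy duplicates can't tell me what stayed in the gauze. Absorbents remove proteins selectively, so my IgM cutoff could be falsely low. Gauze generally keeps back IgM while releasing C5, wipes reverse that, and cotton keeps back both. That rests on limited evidence, so I need my own recoveries. I'll divide scraped samples among the candidates and a control without absorbent, spin and assay them alike, and express each concentration as a percentage of its control. Then I'll pick a material with high, steady recovery per protein and resample wherever gauze fails.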